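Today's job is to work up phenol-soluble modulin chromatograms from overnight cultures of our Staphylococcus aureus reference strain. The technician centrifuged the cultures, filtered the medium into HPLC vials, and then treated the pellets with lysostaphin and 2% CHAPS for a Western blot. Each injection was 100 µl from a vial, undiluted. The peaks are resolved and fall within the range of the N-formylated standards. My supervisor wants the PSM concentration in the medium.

I need to convert each peak area to mass using that peptide's own N-formylated standard curve, since different peptides give different responses at 215 nm. Each injection represents 0.100 ml of medium, so concentration in µg/ml is the injected mass in µg divided by 0.100.

The lysostaphin made me pause briefly. When PSMs are measured in cells that were digested, extracted with CHAPS and cleared, recovery is lower than from a wash of intact cells, possibly because released proteins or lipids take up the peptides. That would matter if these vials contained pellet extracts. However, the medium was already in the vials before any enzyme touched the cells. The digestion cannot have affected it, and the ordinary calculation stands.

I will inspect the integration baselines, apply the curves, and summarize each peptide across the replicate cultures. There was no dilution or concentration step, so no further factor is needed. The table can go to my supervisor as PSM concentration in filtered medium, with no new extraction.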